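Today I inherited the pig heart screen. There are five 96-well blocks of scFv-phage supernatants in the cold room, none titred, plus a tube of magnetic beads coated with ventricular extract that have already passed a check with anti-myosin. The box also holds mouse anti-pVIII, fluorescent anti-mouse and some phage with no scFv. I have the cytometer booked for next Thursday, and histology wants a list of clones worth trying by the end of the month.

Most people would start by rinsing off unbound phage before staining. But my wells could differ greatly in yield, and anti-pVIII will label whatever sticks, so I might just be listing the best producers. If I leave the free phage there, they should mop up spare antibody and keep that background level. That explanation is only a hypothesis, and the benefit may not transfer to my beads.

So first I'll run the empty phage from 10^8 to 10^10/mL, rinsed and unrinsed, and pick the flatter, tighter baseline. I'll try to borrow a real binder to check that it survives the competition.

Assuming unrinsed wins, I'll leave 40 µL of beads (about 200 ng protein) with 100 µL of supernatant overnight at 4°C. Anti-pVIII goes straight in at 1 µg/mL, without even a spin. I mustn't add extra, which could defeat the purpose. After an hour shaking at room temperature, I'll pellet, wash once in PBS and add secondary at about 4 µg/mL.

Any geometric mean at least double the control average earns titring, sequencing and a section.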